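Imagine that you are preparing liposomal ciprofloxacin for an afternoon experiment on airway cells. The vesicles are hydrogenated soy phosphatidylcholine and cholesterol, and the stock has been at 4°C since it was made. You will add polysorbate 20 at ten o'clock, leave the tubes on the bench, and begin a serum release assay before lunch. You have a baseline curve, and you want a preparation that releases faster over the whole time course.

The standard move is to add surfactant and expect faster release, and its weakness appears when a freeze comes between mixing and use. Then some surfactants, polysorbate 80 among them, agglomerate the lipid even in sucrose. The compatible ones mostly give you a burst, because freezing crystallizes the enclosed drug and slows its exit to about half the usual rate.

Now follow our tubes through the day. They go from the refrigerator to the bench to the assay. No ice ever forms, so the standard move is the right one, and we can get on with it.

First, dilute the liposomes under hypotonic conditions and add polysorbate 20 at 0.2%, 0.3%, and 0.4%. Keep the drug and lipid concentrations the same across tubes, and make one more with the same dilution but no surfactant. Mix them and give them all the same equilibration time.

Second, measure total drug, and bring each preparation into 50% serum. Take a sample straight away, separate the free drug from the vesicles, and express it as a percentage of the total. Call that R0.

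Third, incubate at 37°C and sample again at thirty minutes to get R30. Keep sampling for as long as your cells will be exposed.

Fourth, calculate 100 × (R30 − R0)/(100 − R0). This tells you what share of the drug that started inside has come out. Do the same for the later times, and compare each tube with the control.

Finally, choose the lowest concentration that gives you the speed you need, and repeat it with a fresh mixture, since the suggested range comes from a single formulation. Prepare the afternoon's material in the same way, and give some cells surfactant alone as a vehicle control. You have no need for a cryoprotectant or a trial freeze. The liquid you measured represents the liquid your cells will receive.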